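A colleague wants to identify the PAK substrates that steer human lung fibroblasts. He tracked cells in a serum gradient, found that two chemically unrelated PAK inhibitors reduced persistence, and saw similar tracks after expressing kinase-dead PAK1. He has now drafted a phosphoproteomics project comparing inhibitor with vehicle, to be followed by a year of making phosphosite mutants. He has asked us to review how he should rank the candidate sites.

Test whether the persistence defect survives PI3K co-inhibition before ranking any sites. The whole project assumes that the cells wander because a steering protein goes unphosphorylated. Yet in fibroblasts, inactive PAK seems to linger on active Rac as a scaffold, generating excess PI3K signalling and actin waves that may overwhelm the cue. Both compounds and the mutant could act this way. He could spend a year on sites that have nothing to do with steering.

This mechanism is still a model. Laboratories disagree, and in some cancer lines the inhibitors reduce phospho-AKT, so he should establish what his own cells do.

1. Compare inhibitor with vehicle at the tracking dose and time. Measure phospho-AKT against total AKT, cell spreading, and cortactin rings in 100 or more cells per replicate. Continue even if phospho-AKT falls, since a blot can miss local PIP3 patches.
2. Set up vehicle, PAK inhibitor, LY294002 (initially 10 µM) and the combination, each with and without the gradient. Add the drugs an hour before filming.
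3. Divide net displacement by path length over matched durations. For each treatment, take the gradient value minus the no-gradient value. Examine speed and alignment separately.
4. Make sure this response persists in LY294002 alone, because otherwise the test is uninformative. Then compare the loss caused by PAK inhibition with and without LY294002.
5. Verify that the combination suppresses any excess seen in step 1 and that PAK remains inhibited. Adjust doses if necessary, remembering that LY294002 is imperfectly selective.
6. If affordable, deplete PAK1 and PAK2, with and without the PAK drug. An effect of inactive protein should be missing after depletion alone, and depletion should blunt the drug's effect.

Full rescue would undercut the project, since the response could then run without PAK catalysis when PI3K is inhibited. Partial rescue would assign some of the defect to PI3K. A residual defect would make the search reasonable, and he should then favour sites that fall with both drugs relative to LY294002 alone.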